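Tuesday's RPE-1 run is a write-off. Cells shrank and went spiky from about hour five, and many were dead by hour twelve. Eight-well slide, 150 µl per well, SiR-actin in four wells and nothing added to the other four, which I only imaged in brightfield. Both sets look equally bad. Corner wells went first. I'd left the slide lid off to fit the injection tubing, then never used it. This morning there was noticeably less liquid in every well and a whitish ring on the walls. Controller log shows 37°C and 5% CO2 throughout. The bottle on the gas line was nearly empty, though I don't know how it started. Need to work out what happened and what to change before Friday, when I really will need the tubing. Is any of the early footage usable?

This was almost certainly evaporation. With the lid off and only 150 µl per well, the medium concentrated until the cells shrank and died. The white ring is dried medium, and corners dry first. The unstained brightfield wells rule out SiR-actin and fluorescence exposure as the main cause. Assuming that bottle is the humidifier, running low would have made things worse, and the temperature and CO2 log wouldn't show it.

For Friday, I'd make these changes:

1. Keep the slide covered. Drill or melt snug holes in a spare lid, feed the tubing through and seal around it with silicone grease. Parafilm with small slits will do if your brightfield path stays clear, but leave a little room for gas exchange.
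2. Use 300 µl per well, allowing space for the injection, and recalculate the dose.
3. Fill the humidifier to its mark with sterile water, check that it is warm and bubbling, and confirm the gas flow isn't above the recommended rate. Add reservoirs or wet tissues inside the chamber and seal the tubing entry.
4. Rehearse overnight with medium and tubing in place, weighing the slide before and after. One milligram is about one microlitre, and you want less than 5% loss. Check the corners separately by eye.
5. Prime the line and clamp it until injection so it can't drip or siphon. Tape it to the stage so it doesn't tug the slide.

If the rehearsal still loses too much, overlay with embryo-grade mineral oil and put the tubing tip below it. Oil can absorb hydrophobic compounds, so for those I'd keep an intact lid on and pause briefly to pipette by hand.

I wouldn't use Tuesday's footage for quantitative results, because osmolarity was rising from the start and affects actin and motility before cells look ill. The first hour or two from the central wells is still useful for choosing exposure, checking labelling and testing your analysis.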